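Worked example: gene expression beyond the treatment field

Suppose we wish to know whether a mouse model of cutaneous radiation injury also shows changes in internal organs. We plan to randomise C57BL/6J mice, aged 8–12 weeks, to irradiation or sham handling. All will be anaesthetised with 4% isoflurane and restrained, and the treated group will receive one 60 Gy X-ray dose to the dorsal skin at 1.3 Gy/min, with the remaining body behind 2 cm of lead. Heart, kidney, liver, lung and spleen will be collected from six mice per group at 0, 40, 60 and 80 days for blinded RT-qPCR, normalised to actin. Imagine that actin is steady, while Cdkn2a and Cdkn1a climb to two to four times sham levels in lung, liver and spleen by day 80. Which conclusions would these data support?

I start with what the mouse experiences: 60 Gy at 1.3 Gy/min means about 46 minutes under the beam. It needs warmth, and isoflurane would normally be lowered from 4% after induction. Cooling or depressed breathing could briefly induce Cdkn1a and colour the day 0 samples, but the shams share the anaesthesia, and I would not expect it to produce a difference that grows over 80 days.

During that exposure, do the organs receive radiation too? Two centimetres of lead transmits essentially nothing at usual small-animal X-ray energies. Some scatter from the exposed skin remains, but with the body shielded as described, I would roughly estimate a fraction of a gray at most. Lasting, severalfold increases across three organs would more plausibly require several grays, so scatter is an unlikely main cause.

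Over the following weeks, the mouse's skin becomes inflamed and probably ulcerates, exposing its organs to circulating cytokines and altered leukocytes. I wonder whether a wound alone could raise these transcripts. It could, perhaps substantially, but this wound is caused by the irradiation. It is therefore a route by which the treatment acts, and part of the very model being studied. A matched non-radiation wound would be needed only to claim that the response is unique to radiation. At collection, the animal is living with the chronic consequences of its injury, which is the state of interest.

I would conclude that localised cutaneous radiation injury produces a delayed, two- to fourfold rise in Cdkn2a and Cdkn1a expression in shielded lung, liver and spleen, so the model does show changes beyond the treatment field. This is consistent with a systemic senescence-associated response. The transcripts alone do not establish stable senescence, distinguish resident from incoming cells or identify the signal, and the stated results support no corresponding claim for heart or kidney.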